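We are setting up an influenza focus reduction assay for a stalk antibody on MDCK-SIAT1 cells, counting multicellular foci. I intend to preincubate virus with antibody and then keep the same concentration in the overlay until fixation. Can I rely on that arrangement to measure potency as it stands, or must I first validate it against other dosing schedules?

Yes, you can use it as it stands. Preincubation followed by antibody in the overlay is the right default and needs no comparison of schedules. It avoids the sensitivity lost through washout, which for at least one stalk antibody means an EC50 about 3 to 17 times higher against some A(H1N1)pdm09 and A(H3N2) viruses.

Allow an hour of preincubation at room temperature and an hour of adsorption at 37°C, aiming for 30 to 60 foci in untreated wells. Incubate under 0.5% Avicel in EMEM with antibody for 16 to 20 hours at 37°C, then fix, stain for nucleoprotein and count clusters of at least five cells. The EC50 covers both the first infection and later spread, so do not call it purely neutralization of the inoculum.

You would need a check only to drop preincubation. Overlay-only dosing does about as well with some A(H1N1)pdm09 viruses, but you would first want parallel triplicate curves for your own pairing to agree within about twofold. Since you are keeping both steps, go ahead and report the timing with your EC50.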